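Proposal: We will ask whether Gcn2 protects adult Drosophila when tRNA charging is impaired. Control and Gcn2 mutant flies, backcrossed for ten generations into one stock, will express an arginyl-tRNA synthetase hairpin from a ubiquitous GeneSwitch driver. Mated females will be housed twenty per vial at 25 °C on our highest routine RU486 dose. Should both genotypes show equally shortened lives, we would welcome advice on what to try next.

Review: Many readers would blame genetic background for a disappointing result, but ten backcrosses make that unlikely. My concern is that an indispensable activity is being suppressed at a single setting, the strongest available. A stress response probably buys time when such an activity is reduced, yet has little to offer when it is nearly gone. Having the response then looks just like lacking it.

In this design, RU486 sets the depth of the injury and Gcn2 supplies the response. Overlapping survival curves could therefore lead you to abandon a correct hypothesis. In C. elegans, strong induction of RNAi against the same enzyme can kill wild type and gcn-2 mutants equally quickly, while weaker induction exposes the mutants' disadvantage. For flies this is only a suspicion, and the worm doses cannot be converted into RU486 concentrations.

The next experiment should be a gentler knockdown, before any change of hairpin or hypothesis. Give control flies a dilution series, such as the full dose, a quarter and a tenth, plus vehicle. Include flies without the hairpin at each dose to measure the drug's own effect. Seek a clear but modest shortening of life, borrowing 15–20% from worms as a provisional target. Then test both genotypes at two doses near that level, confirm similar knockdown by qRT-PCR, and compare the fraction of lifespan each loses.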